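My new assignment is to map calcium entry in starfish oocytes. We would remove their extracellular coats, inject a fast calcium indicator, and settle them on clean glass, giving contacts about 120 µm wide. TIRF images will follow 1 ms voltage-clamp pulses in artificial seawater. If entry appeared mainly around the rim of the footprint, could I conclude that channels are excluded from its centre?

This map would compare places at different distances from open solution. Where a membrane hugs an insulating surface, current has to work inward from the edge, so the interior charges last and may miss much of a brief pulse.

That happens beneath frog oocytes. A smaller contact and conductive seawater both help here, but the pulse is very short and surface folds add capacitance, so I have to suspect it. Evenly distributed channels could produce a ring simply because the central ones never open. A tight cleft might also run short of calcium. I couldn't claim exclusion.

I'll first compare centre and rim with the voltage dye di-8-ANEPPS. If the centre lags, I need a wet, ion-conducting cushion that lifts it without taking it beyond TIRF range, and albumin blocking would barely widen the gap. For frog oocytes, polyethylenimine works in spite of being cationic: 750 kDa, about 8.6 mg/mL in saline, 30 minutes on clean glass, then thorough rinsing without drying. Neither seawater performance nor submillisecond clamping is established, so I'll repeat the dye test on the coating and use pulses several times longer than the measured charging time.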